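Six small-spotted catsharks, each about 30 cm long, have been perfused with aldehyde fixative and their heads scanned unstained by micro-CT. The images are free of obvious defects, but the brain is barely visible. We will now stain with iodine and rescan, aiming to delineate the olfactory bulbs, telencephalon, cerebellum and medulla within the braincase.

For X-rays of one energy, transmission follows I = I₀ exp(−μx), where μ is the attenuation coefficient and x is thickness. A laboratory scanner emits many energies, and strong absorbers preferentially remove the lower ones. The surviving beam is more penetrating, so the apparent μ along that path falls. Lenses become such absorbers once they soak up iodine. Brain near the eyes may therefore read falsely low, however good the unstained images looked.

Because this error is local, no overall calibration cancels it. Remove its source before staining. Incise each moist eye a little at the limbus, the junction of cornea and sclera, cut the ligament and muscle holding the lens, and lift it away without tugging. Both eye cups stay behind.

Iodine enters by the skin, nostrils, mouth and severed neck, so the braincase can remain sealed. Begin with ten days in 300 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and exchanged every second day. Only pilot work documents the artefact, so examine the orbits in a scan at each exchange.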